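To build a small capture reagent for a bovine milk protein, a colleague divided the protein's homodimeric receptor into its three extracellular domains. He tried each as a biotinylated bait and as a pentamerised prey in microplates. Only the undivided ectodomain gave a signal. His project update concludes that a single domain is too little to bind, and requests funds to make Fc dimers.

Run all three negative domains by surface plasmon resonance before making Fc fusions. A domain can fail in both plate orientations yet retain nearly full affinity on a chip, although how often is unknown.

Capture the fragments, undivided ectodomain and tag-only reference in equimolar amounts on streptavidin. Inject freshly gel-filtered milk protein, preferably monomeric, at 0.1 to 10 times the ectodomain's KD. Specific, saturable binding of similar affinity identifies his candidate, which still needs testing in the final capture format. If none binds, check folding and oligomeric state before trying pairs or dimers.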